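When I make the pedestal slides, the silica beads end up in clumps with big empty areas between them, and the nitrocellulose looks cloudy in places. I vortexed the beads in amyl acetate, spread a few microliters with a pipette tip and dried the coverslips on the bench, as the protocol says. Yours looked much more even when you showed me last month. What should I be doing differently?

Most likely the beads need sonicating, since vortexing rarely breaks up silica aggregates, and moisture is clouding the film. Water also makes silica clump in amyl acetate, so it could be behind both.

1. Use fresh, dry amyl acetate and fresh nitrocellulose, typically about 0.1% final. If the beads come in water, wash them twice in absolute ethanol and twice in amyl acetate.
2. Bath sonicate them in a tightly capped tube for 10 to 15 minutes, then mix in the nitrocellulose. Remix before each coverslip, because they settle quickly.
3. Spread a few microliters on a clean, dry coverslip in one pass with the side of the tip. Going back over drying film drags the beads together.
4. Dry them flat for about 30 minutes in a covered dish with desiccant, in the hood.

Make two or three first and look for clear film with a few single beads per trapping field. If they still clump, look at a wet drop under a coverslip. Clumps already there call for more washing and sonication. If they only form during drying, use less liquid and plasma clean the glass.

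For persistent haze, dry a coverslip with nitrocellulose alone. If that clouds, replace the stock, and if it's clear, the bead suspension is probably still carrying water.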